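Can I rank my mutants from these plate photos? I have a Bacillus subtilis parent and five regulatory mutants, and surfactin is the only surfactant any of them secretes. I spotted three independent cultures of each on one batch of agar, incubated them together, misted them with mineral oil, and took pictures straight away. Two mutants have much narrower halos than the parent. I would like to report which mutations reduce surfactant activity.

Measure each halo from the colony edge to the halo edge, and compare those widths with the parent's. Starting at the edge keeps the diameter of a big colony from being counted as halo. Calculate a mean and its uncertainty from the three cultures of each strain, put the means in order, and treat differences within replicate error as ties.

Halo rankings can mislead when strains secrete chemically different surfactants. A mobile compound can make a broad ring while a poorly soluble one stays near the colony, so the strain with the smaller ring may have the more active extract. Such a comparison also calls for measuring how drops of colony extract spread on Parafilm.

Your strains all secrete surfactin alone, so none has the advantage of a more mobile molecule, and your photographs are enough. If the two narrow halos differ from the parent's by more than replicate error, report those mutants as having reduced surfactant activity. Give the results in millimeters, because halo width is not a measurement of surfactin concentration.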